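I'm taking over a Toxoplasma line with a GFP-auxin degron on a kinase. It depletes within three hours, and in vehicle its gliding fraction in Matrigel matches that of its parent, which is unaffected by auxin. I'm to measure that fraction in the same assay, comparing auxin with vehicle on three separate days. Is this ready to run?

A sizeable label makes me ask whether I'm studying the protein or the fusion. GFP can, for instance, make a mutant kinase collect at ciliary tips, possibly by sticking to itself. With degrons, a fluorescent partner can depress the control so far that depletion adds nothing, which is why I'd choose a minimal degron and HA for a new line.

But that masking needs a lowered baseline in the assay concerned. This line glides like its parent under exactly my conditions, so there is full room for a decrease.

It's ready. I'll split each day's culture, treat for three hours, score the moving fraction, and report 1 − auxin/vehicle.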